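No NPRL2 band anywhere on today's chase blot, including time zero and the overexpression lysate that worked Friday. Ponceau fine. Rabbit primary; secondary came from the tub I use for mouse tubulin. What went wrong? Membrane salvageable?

You most likely used anti-mouse secondary, which won't detect your rabbit primary. Good Ponceau staining and a blank positive control point to detection, so your chase samples are probably fine. The membrane should be salvageable without stripping.

1. Check the tub's label, then wash the membrane three times for 5 minutes in TBST. If it is PVDF and has dried, rewet it in methanol first.
2. Add fresh anti-rabbit secondary in blocking buffer for an hour at room temperature, typically at 1:5,000 for HRP. The primary should still be bound. Leave out azide, which inhibits HRP.
3. Wash three times for 10 minutes and develop, looking first at the overexpression lane.
4. If the signal is weak or absent, reblock, incubate in fresh NPRL2 primary overnight at 4 °C and repeat the secondary.

If it stays blank, mix a little diluted HRP secondary with your ECL and image it. No light means dead substrate or conjugate. If it glows, suspect the primary, and test another aliquot on Friday's lysate before using more chase sample.

Image NPRL2 before probing for tubulin, since they run close together (about 44 and 50 to 55 kDa). If tubulin is already on this membrane, expect its band to reappear just above yours.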